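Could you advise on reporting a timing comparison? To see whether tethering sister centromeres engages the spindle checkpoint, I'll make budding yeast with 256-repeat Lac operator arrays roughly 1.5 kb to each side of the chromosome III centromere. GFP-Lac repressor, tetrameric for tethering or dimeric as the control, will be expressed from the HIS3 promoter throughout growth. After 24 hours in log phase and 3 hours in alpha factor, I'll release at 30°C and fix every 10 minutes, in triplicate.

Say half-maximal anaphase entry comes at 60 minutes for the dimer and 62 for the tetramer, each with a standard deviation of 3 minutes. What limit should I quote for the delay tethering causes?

Because the tether is present throughout growth, a chronic delay could in principle favour cells that have lost the checkpoint. The numbers make that unlikely. Such mutants would start at very roughly one in 100,000 cells. Escaping even a 20-minute delay in a 90-minute cycle would enrich them only a few hundredfold over 40 or so generations of construction and culture, leaving them under 1%. Takeover would need a severe block, which should be conspicuous as poor transformation or tiny colonies. I would take your timings at face value.

The difference is 2 minutes, with a standard error of 3 × √(2/3), or about 2.4 minutes. Treating the triplicates as independent releases gives four degrees of freedom and a 95% interval of roughly −5 to +9 minutes. Interpolating the midpoints makes this reasonable despite 10-minute sampling.

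Quote **an upper limit of about 9 minutes**: "Tethering caused no detectable delay in anaphase entry (difference 2 minutes, 95% confidence interval −5 to +9 minutes)."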